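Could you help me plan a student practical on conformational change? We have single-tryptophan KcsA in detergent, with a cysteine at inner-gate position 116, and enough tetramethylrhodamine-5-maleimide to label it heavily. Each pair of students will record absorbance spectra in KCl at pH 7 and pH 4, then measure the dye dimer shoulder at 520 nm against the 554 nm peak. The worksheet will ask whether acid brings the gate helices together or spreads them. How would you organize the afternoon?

Add a fluorimeter session. In this preparation, acid spreads the labeled sites yet increases dye stacking, so students equating dimers with closeness will answer backwards. Have them use A520/A554 only to show that the state changes.

For direction, supply channels carrying about 0.5 and 0.05 dyes per subunit, and measure fluorescence anisotropy at both pH values. Energy transfer between identical dyes (homo-FRET) lowers anisotropy when they are close, so the heavy sample's deficit shrinks on opening. Verify beforehand that lifetimes stay constant, since shortening also raises anisotropy. Base the worksheet's motion question on that deficit.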